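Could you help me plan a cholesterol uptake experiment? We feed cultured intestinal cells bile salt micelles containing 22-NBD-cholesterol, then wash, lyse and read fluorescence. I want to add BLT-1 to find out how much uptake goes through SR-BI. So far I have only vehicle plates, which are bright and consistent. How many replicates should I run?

Settle the probe first, because it matters more than replicate number. In micelle-fed Caco-2 cells, expect NBD signal to stay near 100% of vehicle under BLT-1, even while 21-methylpyrenyl-cholesterol uptake falls by over 60%. Replication cannot recover an effect the probe misses.

1. Obtain the pyrene probe. Deliver each probe at 5 µM for three hours in lipid mixtures containing 2 or 5 mM taurocholate. A roughly tenfold rise at 5 mM indicates carrier dependence, while a small rise suggests bypass.
2. Pilot both with vehicle or 10 µM BLT-1 at 5 mM taurocholate.
3. Wash with 2 mM taurocholate, lyse in 0.5% SDS, and read against lysate standards at 330/400 nm for pyrene and 470/530 nm for NBD.
4. Calculate replicates from the responsive tracer's effect and variance.

The evidence is limited and labs disagree, so confirm this in your cells. Before calling NBD a passive control, test it with ezetimibe and SR-BI or NPC1L1 knockdown. High-dose ezetimibe can lower its uptake in Caco-2 cells, as can SR-BI deletion in mouse macrophages.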